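An enzymologist would naturally assume that a bacteria-bursting enzyme which clears nothing in a short run is inactive. Yet impaired variants can lag for an hour, possibly while wall damage builds, and then clear the suspension quickly.

Similarly, morpholinos, which redirect RNA splicing, can seem ineffective in lab-grown retina after two days. Their effect grows for weeks, perhaps because entry and RNA replacement are slow. In both fields, experience with fast cases ends the measurement prematurely.

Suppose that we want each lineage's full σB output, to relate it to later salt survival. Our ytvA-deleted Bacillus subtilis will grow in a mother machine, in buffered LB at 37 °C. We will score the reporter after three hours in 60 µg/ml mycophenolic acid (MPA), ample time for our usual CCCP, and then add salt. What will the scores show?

The wait is generous only by the standard of a different stimulus, so it may still truncate the response.

- CCCP matches the normal enzyme and familiar fast morpholino responses.
- MPA matches the lagging variant and the retina.
- The three-hour score matches their early readings.

Expect about half the full signal, with late risers mistaken for weak ones. Whereas 40 µM CCCP is half-maximal in about 20 minutes and transient, MPA takes about 190 minutes and is sustained.

Find the plateau in a salt-free pilot lasting at least 10 hours. Add salt there, probably at 6–8 hours, and average each lineage's last four to six frames beforehand, minus its baseline.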